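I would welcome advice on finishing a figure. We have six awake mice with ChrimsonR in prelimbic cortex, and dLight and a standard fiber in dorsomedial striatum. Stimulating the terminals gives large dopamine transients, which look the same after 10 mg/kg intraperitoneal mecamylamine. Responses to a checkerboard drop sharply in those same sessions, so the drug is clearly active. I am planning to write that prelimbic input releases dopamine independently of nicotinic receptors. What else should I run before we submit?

Hold that conclusion until you have infused mecamylamine at the recording site. Your systemic dose can suppress visual responses yet miss an optogenetic response that local delivery would cut by more than half. The checkerboard therefore does not validate the injection for terminal stimulation.

Artificial drive may overwhelm a partial block, but that idea is untested, so do not count on turning down the light. Peripheral effects leave little room to inject more. I would proceed as follows.

1. Prepare a new cohort with optofluid cannulas, which combine a fiber and a drug channel. Your current mice will serve only if you can add infusion access at the fiber tip.
2. On the day, dissolve mecamylamine in sterile saline at 2 µg/µL, filter it, and mount it on a pump in a 10 µL gas-tight syringe.
3. Collect about 7.5 minutes of baseline with a trial every 30 seconds. Begin with 625 nm light at 5.5 mW, giving one, three or ten 10 ms pulses, with trains at 20 Hz.
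4. Run the pump at 0.06 µL/min. Once 0.6 µL has entered, after about 10 minutes, repeat the trials.
5. Give each mouse an identical saline session on another day, counterbalancing the order, to capture rundown and fluid effects.
6. Find the peak within two seconds of each stimulus. If you z-score, pool the two recordings first.
7. Compute 100 × post-infusion peak / baseline peak, and make paired drug and saline comparisons for each pulse number.

A loss beyond saline would argue against your draft sentence. Whatever survives could reflect incomplete block, midbrain collaterals or muscarinic signaling.

Treat the recipe as a starting point, since it has had little testing and its specificity is unconfirmed. At about 10 mM, the drug may also block NMDA receptors, so use an acetylcholine sensor to check that prelimbic stimulation still recruits the interneurons afterward.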